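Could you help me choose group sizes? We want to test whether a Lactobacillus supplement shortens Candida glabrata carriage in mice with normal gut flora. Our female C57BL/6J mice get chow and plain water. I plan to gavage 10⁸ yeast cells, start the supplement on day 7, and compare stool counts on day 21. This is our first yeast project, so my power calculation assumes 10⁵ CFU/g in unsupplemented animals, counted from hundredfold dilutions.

Your assumed baseline stands out. Without antibiotics, expect nearer 10³ CFU/g in the cecum if carriage holds, and your dilutions would miss that level. Even this figure comes from a single facility. In others, mice can clear similar doses before your supplement would start, and the difference is unexplained.

Keep the plain water, but first follow several unsupplemented cages for 21 days, plating undiluted stool and terminal cecal homogenates. Proceed if most animals plateau and remain positive while saline controls stay negative. Calculate group sizes from that carriage rate and variability.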